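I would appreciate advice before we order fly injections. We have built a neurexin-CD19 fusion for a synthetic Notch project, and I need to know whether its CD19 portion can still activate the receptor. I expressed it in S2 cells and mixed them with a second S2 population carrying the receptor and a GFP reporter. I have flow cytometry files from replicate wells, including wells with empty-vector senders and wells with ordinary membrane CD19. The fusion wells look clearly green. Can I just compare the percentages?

Gate on single receiver cells and compare their GFP-positive fraction with that in the empty-vector wells. That answers your question. Set the threshold using the negative control, apply it unchanged to every sample, and summarize across independent transfections. Ordinary CD19 shows what a working ligand achieves. If the fusion reproducibly beats the negative control, conclude that it activates the receptor.

Neurexin fusions cause trouble when labeled neurons are taken to be synaptic partners. Even with strong active-zone enrichment they can mark unconnected cells, probably through contacts outside synapses. Your S2 cultures contain no neurons or synapses, and activation by any cell contact is the intended signal. There are no false partners to exclude, so this assay needs no additional specificity experiment.

Write it up as evidence that the ligand is functional. If you later trace circuits with it, that will be the time to compare it with synaptobrevin and syndecan fusions against known non-partners. Reports on these domains are inconsistent between labs, so you would need to check in your own animals.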